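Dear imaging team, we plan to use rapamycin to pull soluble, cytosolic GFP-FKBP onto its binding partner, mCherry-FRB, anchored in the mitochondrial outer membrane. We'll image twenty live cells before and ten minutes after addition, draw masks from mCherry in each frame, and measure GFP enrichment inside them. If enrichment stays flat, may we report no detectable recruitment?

A mask counts only protein that lands within it, so we should ask whether recruitment could happen without that. Readouts can fail when they rely on a separable step, as when a plant lipid rises but its fluorescent sensor, for unresolved reasons, never moves to the membrane. In mitochondrial imaging, the gap opens when protein stops beside the organelle, as membrane-trafficked Ral GTPases tend to after CCCP.

Your protein has no carrier vesicle to hold it at a distance. It binds the very molecule that defines the mask, placing the two fluorophores nanometres apart, far below optical resolution. Recruitment here necessarily means overlap.

So yes, measure enrichment as planned, compare each cell with its own starting value, and report a flat result as no detectable recruitment at ten minutes.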